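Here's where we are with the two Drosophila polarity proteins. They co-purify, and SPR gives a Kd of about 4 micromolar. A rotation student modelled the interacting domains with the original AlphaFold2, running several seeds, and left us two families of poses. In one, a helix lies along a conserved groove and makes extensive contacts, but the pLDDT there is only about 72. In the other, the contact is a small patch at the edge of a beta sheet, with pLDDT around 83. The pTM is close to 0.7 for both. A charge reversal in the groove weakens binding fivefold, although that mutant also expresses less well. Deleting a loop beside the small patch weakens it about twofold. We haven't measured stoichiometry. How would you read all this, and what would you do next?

I'd favour the helix in the groove, but neither pose is established. Conservation and the larger mutational effect both point that way. The higher pLDDT of the patch counts for little, because it measures local confidence, and a well-predicted sheet can score highly while docked wrongly. Likewise, pTM can mostly reflect the individual folds.

Both mutants are ambiguous. Poor expression could mean that the groove mutant is partly misfolded, while a twofold change could come from an indirect effect of the deletion or variation between preparations. I would proceed in this order.

1. Relax the existing models with Rosetta FastRelax, constrained to their starting coordinates, then run InterfaceAnalyzer (REF15). The original AlphaFold2's wrong poses often barely touch, so cross-interface energy can expose them better than pLDDT or pTM. Roughly −16 Rosetta units or lower supports a pose, even with middling confidence. This doesn't hold everywhere, favours larger interfaces and may not settle which of your poses is right, so check it on models of similar complexes of known structure.

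2. Rerun with AlphaFold-Multimer or AlphaFold 3, since the original version wasn't trained on complexes. Use five or more seeds, and also try the helix alone against the groove domain. Look for a recurring pose with interchain predicted aligned error below about 5 to 10 Å and ipTM approaching 0.8.

3. Check the existing groove mutant by SEC and thermal shift. If it is monodisperse and melts like wild type, the fivefold loss becomes much more persuasive.

4. Test the helix side, which is the quickest decisive experiment. Mutate two predicted buried residues separately, with an outward-facing residue as a control, and add one or two point mutations in the small patch. Run SPR with wild type immobilised and analyte from about 0.2 to 40 µM, going higher for weak mutants. A tenfold loss specific to the buried helix face would be strong support, as would competition by a helix peptide.

5. Measure stoichiometry by SEC-MALS on each protein and the mixture, loading 100 µM or more if possible because the complex will dissociate on dilution. ITC is a good alternative if you have plenty of protein. If either partner oligomerises, both contacts could be real.

If the groove model predicts a salt bridge at your mutated residue, try the compensating reversal on the helix, since rescue would be especially convincing. Should the results remain mixed, map the surface by HDX-MS or NMR.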